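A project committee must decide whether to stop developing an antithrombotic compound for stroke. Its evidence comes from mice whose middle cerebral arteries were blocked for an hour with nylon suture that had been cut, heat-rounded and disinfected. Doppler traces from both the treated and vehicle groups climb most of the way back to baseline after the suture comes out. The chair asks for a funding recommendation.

The suture was bare, and controls recovered almost fully.

**Does this justify stopping development?** No. Removing a mechanical plug leaves little thrombotic deficit to treat.

**What should be funded first?** Fund a retest with blunted filaments dipped repeatedly in 1 mg/ml fibrillar collagen and air-dried, carrying about 5 µg each. Platelet activation should limit untreated recovery to around a third of baseline.

**What must be verified beforehand?** Evidence for coating is limited, so confirm that it leaves a sustained deficit against equally thick bare filaments in vehicle-treated mice.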